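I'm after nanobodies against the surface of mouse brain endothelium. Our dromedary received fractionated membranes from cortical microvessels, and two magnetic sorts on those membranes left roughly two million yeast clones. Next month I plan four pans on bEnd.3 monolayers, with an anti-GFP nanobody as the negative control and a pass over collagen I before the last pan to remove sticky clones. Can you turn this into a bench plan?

The biggest change is to deplete on matrix made by bEnd.3 cells before every pan, beginning with the first. Microvessel membranes can retain extracellular matrix through fractionation, so your pool may hold more matrix binders than surface binders. Monolayers deposit matrix too, letting those clones beat anti-GFP convincingly. Collagen I lacks most of their antigens, and by round four they would have multiplied for three rounds.

Start a week early. At 90% confluence, give the cells 500 kDa dextran sulfate for 4–6 days. Test tolerance first, as recipes range from 5% to far less. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, using no enzymes. Rinse thoroughly and stain a spare well to confirm that matrix remains.

Run each round at 4°C in PBS with 1% BSA.

1. Block the matrix and a normally grown, confluent cell plate for 30 minutes.
2. Load 8 × 10⁶ induced yeast per matrix well of a six-well plate. Three wells cover your diversity tenfold. Rock gently for two hours.
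3. Combine the unbound yeast with two washes and move them straight onto the cells.
4. Rock for another two hours and wash three times.
5. Scrape into SD-CAA, plate dilutions, and regrow the rest.
6. Scrape and plate the matrix wells just for counting.

For each surface, divide yeast recovered by yeast applied. Keep going until cell recovery divided by matrix recovery is well above one and the pool clearly beats anti-GFP on cells. Test single clones on both surfaces, then as soluble nanobodies on live cells and brain sections. Sections alone won't do, since basement membrane binders also outline vessels.

The support comes from lamprey receptors, and subtraction's own contribution hasn't been isolated, so let your counts guide you. If the pool binds matrix no more than anti-GFP does, you can omit it.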